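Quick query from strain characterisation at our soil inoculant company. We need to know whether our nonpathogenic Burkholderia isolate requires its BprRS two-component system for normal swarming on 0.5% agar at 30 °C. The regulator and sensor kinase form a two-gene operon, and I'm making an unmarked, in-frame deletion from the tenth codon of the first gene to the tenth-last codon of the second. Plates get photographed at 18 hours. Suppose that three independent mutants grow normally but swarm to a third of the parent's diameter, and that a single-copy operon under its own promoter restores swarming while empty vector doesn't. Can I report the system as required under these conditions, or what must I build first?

If I saw swarms a third of the parent's diameter, what besides losing BprRS could have caused it? A secondary mutation picked up during allelic exchange is the obvious candidate, since motility is easily lost. But three independent mutants would all need such a change, and returning the operon wouldn't repair an unrelated flagellar lesion. The rescue effectively disposes of that.

I could also have disturbed a neighbouring gene. An unmarked, in-frame deletion makes polarity unlikely, and a separate copy of the operon wouldn't correct a local effect on downstream expression. The scar encodes only about twenty residues and remains in the rescued strain, so it is a poor suspect too. Single-copy expression from the native promoter argues against rescue through overproduction, while the empty vector accounts for the backbone and its marker.

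Could the smaller swarm just reflect poor growth or variable plates? Growth is normal. Swarming is sensitive to agar moisture, but I can't plausibly make moisture track genotype through three mutants, the complemented strain and the vector control. An 18-hour photograph doesn't distinguish a late start from slower spreading, yet either is a failure to swarm normally under the conditions I'm naming.

That leaves whether removing both genes matches my claim. I can't say which protein matters individually, whether phosphotransfer is involved, or whether the effect runs through flagella or surfactant. Single deletions and phosphosite mutants would begin to address those points, but I'm asking about the system as a unit, and that is exactly what I'm removing and restoring.

Given those results, I can confidently report that BprRS is required for normal swarming in this isolate on 0.5% agar at 30 °C, with deletion reducing the 18-hour diameter to a third and single-copy complementation restoring it. I don't need to build anything else.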